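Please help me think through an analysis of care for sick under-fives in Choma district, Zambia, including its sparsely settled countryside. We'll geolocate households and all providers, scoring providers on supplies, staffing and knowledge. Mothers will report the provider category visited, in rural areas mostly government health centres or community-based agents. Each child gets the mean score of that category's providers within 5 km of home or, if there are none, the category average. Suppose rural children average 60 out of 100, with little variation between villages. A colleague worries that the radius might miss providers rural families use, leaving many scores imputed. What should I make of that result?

A 5 km radius assumes that people live near the providers they use. That suits towns and probably village-based agents, but rural health centres serve wide catchments, and families in sparse countryside often travel farther. Your colleague's concern is therefore likely to apply to a substantial share of health centre visits.

Every such child receives the same category average, whichever centre was visited. If half were imputed, that would remove roughly half the variance within that category, and remote villages could look identical by construction. The mean is less fragile, but it can shift if the average includes better-equipped town facilities. As an illustration, imputing 40% of children with a score 15 points too high adds 6 points overall. Both errors would be small if providers within each category scored alike, which your provider survey can show directly.

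I would treat 60 as a provisional figure driven largely by provider mix, and would not read the similarity between villages as evidence of equal care. Tabulate the imputed fraction by village and category, and examine the spread of actual provider scores. Then relink children to the named provider if you can collect it, or otherwise to the nearest in the reported category without a distance limit, and see whether the mean and the uniformity survive.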